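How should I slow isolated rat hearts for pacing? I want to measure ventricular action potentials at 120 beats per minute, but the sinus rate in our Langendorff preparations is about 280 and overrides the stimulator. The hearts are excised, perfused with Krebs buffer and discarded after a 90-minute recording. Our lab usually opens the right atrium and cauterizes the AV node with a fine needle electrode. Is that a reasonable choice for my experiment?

Yes, use the needle. The trouble comes in survival surgery, where an energized needle sticks, tears the heart on withdrawal and often causes fatal bleeding. There, you would rest a polished, blunt 0.8 mm tip on the surface between the fat pad and aorta. Your hearts are already excised and supplied with buffer, so there is no animal to bleed to death. Cauterize as usual, sparing the aortic root. Ablation results vary between labs, so confirm that the atria and ventricles beat independently before and after each recording.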